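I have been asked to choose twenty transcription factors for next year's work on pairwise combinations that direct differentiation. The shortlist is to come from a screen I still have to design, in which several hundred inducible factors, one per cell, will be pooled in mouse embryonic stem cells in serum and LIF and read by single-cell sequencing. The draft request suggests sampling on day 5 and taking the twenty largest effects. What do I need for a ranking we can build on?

Anything absent from this shortlist will never be tried in a pair, so I first need the strongest factors to be in the sample at all. Day 5 does not ensure that. Many potent factors move the transcriptome within 24 hours, some within 12. They also often lower net growth and raise cell death, probably as a consequence of differentiation, while cells with weak factors carry on multiplying. A few become almost undetectable by day 3 or 5. I would be ranking the survivors, and recovering most of the barcodes would give me false comfort.

So the main change is to sample at about 24 hours, which yields more hits. The rest follows from that.

First, I will include control cells in the pool, assign cells to factors by barcode, and score each factor by its cells' transcriptomic distance from those controls.

Second, I will keep a parallel dish for later, since a slow factor might make a useful partner. Fosl1 and Fosl2, for instance, noticeably turn on lineage markers by day 3 rather than day 1. Seventy-two hours seems a fair choice. That sample gets scored against its own controls.

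Third, my table will show a score and a cell count for each factor on each day. I won't enter a zero where there are too few cells, or average the two days, as either could bury a strong early hit. Factors that score early and then vanish stay as candidates and get individual retests.

Fourth, if the combination work requires stable changes, I will give the candidate lines three days of inducer separately, remove it, and profile them on day 7 beside uninduced and continuously induced cells.

I am rewriting the request so that the twenty come chiefly from the day 1 ranking, with slower hits added from day 3.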